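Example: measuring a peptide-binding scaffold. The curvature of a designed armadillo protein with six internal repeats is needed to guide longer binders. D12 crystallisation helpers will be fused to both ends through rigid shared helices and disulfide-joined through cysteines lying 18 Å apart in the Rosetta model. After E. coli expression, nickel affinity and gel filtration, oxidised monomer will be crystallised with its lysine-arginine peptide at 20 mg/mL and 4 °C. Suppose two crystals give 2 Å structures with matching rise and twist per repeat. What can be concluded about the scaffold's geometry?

The curvature you want belongs to the unconstrained scaffold, so consider what happens to it on the way to the crystal. A disulfide needs alpha carbons roughly 5 to 7 Å apart, and your cysteines start 18 Å apart in the model. Unless the model is wrong by that much, something must move by more than 10 Å. Rigid shared helices will pass much of that displacement to the repeats, where a few degrees per junction could accommodate it. Oxidation can trap such a rarely visited shape, and collecting oxidised monomer then selects the molecules that closed, leaving disulfide-linked oligomers behind.

Crystal packing can also bend repeat proteins. Agreement between different lattices would argue against that, but both crystals contain the same tether and would reproduce its distortion, however good the resolution.

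You can conclude that the peptide-bound, disulfide-closed construct has a reproducible geometry. It is probably bent or twisted by ring closure, so I would not extrapolate its rise and twist to longer binders, where small errors accumulate. Confirm the disulfide in the density, then solve a peptide-bound version without the cysteines, ideally in more than one crystal form, and use that geometry for design.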